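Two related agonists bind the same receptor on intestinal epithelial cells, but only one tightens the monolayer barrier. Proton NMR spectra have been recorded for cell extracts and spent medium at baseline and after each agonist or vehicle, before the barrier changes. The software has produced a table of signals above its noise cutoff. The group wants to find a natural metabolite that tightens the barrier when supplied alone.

Put first the metabolites that move, up or down, with the effective agonist alone. The reason follows from how the signals arise.

Write that agonist's effect as S + P, where S is shared with its relative. The relative gives roughly S without tightening the barrier, so their difference isolates P, however large S is. Using ANOVA and Tukey's test, look for the effective agonist differing from both controls while those resemble each other. This requires that the relative really reaches the receptor.

Next, consider the balance:

Change in cellular pool = synthesis + uptake − consumption − export.

Faster export can shrink the pool of an active signal, so choosing the tallest increases can lose it. Outside, concentration rises by only net export divided by medium volume, possibly staying below the cutoff. Therefore integrate each candidate's resonances directly in the original medium spectra. Promote those that rise, and retain those too dilute to see.

Support for this ranking is limited, and a fall may just mean consumption. Add each exact leading compound across doses, measuring barrier resistance and viability.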